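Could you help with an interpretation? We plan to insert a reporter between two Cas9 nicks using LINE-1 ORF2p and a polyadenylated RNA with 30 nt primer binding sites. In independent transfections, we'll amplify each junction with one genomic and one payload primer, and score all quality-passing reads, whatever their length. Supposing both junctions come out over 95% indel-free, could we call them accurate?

Leftover template is the obvious worry, but it can't amplify with a pair that includes a genomic primer.

A subtler question arises whenever an enzyme has a favourite starting place other than the designed one, because a working product can hide a wrong start. ORF2p apparently primes on the poly(A) tail, and a 13 nt site can leave only half of first-strand junctions clean while the other end looks excellent.

Your sites, however, are already the recommended length. About 30 nt gives roughly 80% clean first-strand reads, and over 95% at some loci, without the efficiency loss seen at 50 nt. You would also be reading the vulnerable junction directly, with longer alleles counted. So yes, report both junctions as accurate at this locus, each as indel-free reads over all quality-passing reads, and keep the design.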